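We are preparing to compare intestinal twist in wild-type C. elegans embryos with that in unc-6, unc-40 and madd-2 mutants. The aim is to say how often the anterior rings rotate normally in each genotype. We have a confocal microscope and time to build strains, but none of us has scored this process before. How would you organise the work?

Most people would start by calling a ring rotated once its nuclei lie dorsal and ventral. That works in wild-type int2, int3 and int4, but your mutants can show the same arrangement in defective rings. This has been seen without being counted. Probably the nuclei reach their places without full ring rotation, though mounting, staging or scoring criteria may contribute. A nearly fully penetrant defect can thus look minor, so score cell boundaries.

1. Put a membrane reporter into every strain, including wild type.
2. Mount embryos uncompressed and match stages within 393–441 minutes of development. Allow for muscle movements from about 409 minutes.
3. Take a high-resolution confocal stack. An mCherry reporter needs strong illumination, so plan on one per embryo.
4. Make transverse projections through int2, int3 and int4. Rotation is complete when the originally right cell is roughly centred under the dorsal midline and the left cell over the ventral midline.
5. In further embryos, follow left and right cells from before rotation by lower-intensity time-lapse imaging.
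6. Record direction separately from extent. Expect int2 to turn fully in roughly a third of mutants, usually counterclockwise from the front instead of clockwise.
7. Before relying on nuclei under other conditions, image about 20 experimental and 20 control embryos in your intended mount, after rotation would normally finish. Score the same stacks blind, by nuclei and separately by membranes. Accept nuclei only if the scores agree, including in failed rings.

Can you count on this succeeding? Not automatically, since movement or poor resolution can obscure the outlines. The scoring is working if most wild-type embryos, around four in five, complete all three rotations. The tracking is working if you never lose a cell and wild-type int2 consistently turns clockwise. Establish both in wild type, then score the mutants by membranes.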